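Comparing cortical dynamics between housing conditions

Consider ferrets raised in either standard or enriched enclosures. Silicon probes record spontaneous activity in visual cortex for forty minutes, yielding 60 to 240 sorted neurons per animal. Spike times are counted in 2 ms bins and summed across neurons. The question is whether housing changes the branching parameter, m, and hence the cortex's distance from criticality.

Use multistep regression on all the recorded neurons. Unequal counts become a concern when spikes from a fixed subset of cells are summed into frames much longer than a step of spike propagation, as in calcium imaging. That combination depresses m in small samples and calls for comparison at a common count. These probes do follow a fixed subset, but the 2 ms bins are on the timescale of propagation itself. The slow summation is absent, so there is no reason to discard neurons or animals in advance.

For each ferret, regress summed activity A(t+k) on A(t) to obtain slopes r_k. Fit r_k = b·m^k, letting b absorb the effect of subsampling. Use the same lags throughout, spanning several autocorrelation times, τ = −Δt/ln(m), with Δt = 2 ms.

Apply the usual stationarity checks against an offset exponential and a straight line, and confirm that shuffling time removes the correlation. Then compare the housing groups using one m per animal, and report the bin width alongside the estimates.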